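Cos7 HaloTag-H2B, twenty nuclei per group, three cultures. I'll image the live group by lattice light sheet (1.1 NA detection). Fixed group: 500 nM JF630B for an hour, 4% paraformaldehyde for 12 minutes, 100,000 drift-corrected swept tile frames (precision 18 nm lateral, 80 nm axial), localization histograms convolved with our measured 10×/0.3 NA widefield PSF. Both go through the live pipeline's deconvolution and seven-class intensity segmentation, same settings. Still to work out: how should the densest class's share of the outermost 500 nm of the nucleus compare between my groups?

Your classes respond to relative voxel intensity, which is chromatin density blurred by the PSF. The comparison therefore depends on both groups having similar blur. At 1.1 NA, your live images should resolve roughly 0.3 µm laterally and under 1 µm axially. A 0.3 NA widefield PSF in the far red is roughly 1.1 µm wide and well over 10 µm long. Convolving with it discards your 18 nm and 80 nm precision, leaving blur twice as wide as the shell and deeper than the nucleus.

A thin, dense rim will then be averaged with the dark space outside, while central voxels collect signal through the whole nuclear thickness. The brightest class will move inward, and the nuclear boundary that defines your shell will also become poorly placed, especially at the top and bottom. Deconvolution cannot recover the missing spatial frequencies, and the live settings assume the wrong PSF for these images anyway.

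Fixation could also shrink or redistribute chromatin, but local changes are probably on the order of tens to a couple of hundred nanometres, much smaller than this blur. Even if fixation changed nothing, your two groups would look very different. Conversely, a nucleus with no dense rim would look much like one with a rim after this convolution.

Expect the densest class's share of the outermost 500 nm to be markedly lower in the fixed group, possibly near zero, as a processing artefact. You can fix this without collecting new localizations. Convolve the histograms with the measured lattice light sheet PSF for the live channel, match the voxel size, background and noise, and then run the shared pipeline. The shares should then be broadly similar, and any remaining difference can be examined for fixation or labelling effects.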